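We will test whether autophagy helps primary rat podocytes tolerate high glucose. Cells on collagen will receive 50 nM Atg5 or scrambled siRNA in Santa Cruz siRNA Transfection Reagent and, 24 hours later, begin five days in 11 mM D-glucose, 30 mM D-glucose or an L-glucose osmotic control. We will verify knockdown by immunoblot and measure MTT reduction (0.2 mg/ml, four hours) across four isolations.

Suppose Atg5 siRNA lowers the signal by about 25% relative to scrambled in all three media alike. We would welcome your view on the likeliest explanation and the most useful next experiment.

Transfection can stress primary podocytes, but the scrambled cells receive the same reagent and RNA dose, so that burden cannot explain the 25% gap. If autophagy specifically protected against high glucose, the gap should widen at 30 mM D-glucose. Its equal size in all three media argues against both glucose-specific and osmotic protection.

The likeliest explanation is that podocytes need basal Atg5-dependent autophagy to maintain their number or metabolic activity, regardless of glucose. The most useful next experiment is to repeat the knockdown in 11 mM glucose with an independent Atg5 siRNA, confirming reduced LC3 flux and counting live and dead cells alongside MTT to distinguish cell loss from lower activity per cell.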